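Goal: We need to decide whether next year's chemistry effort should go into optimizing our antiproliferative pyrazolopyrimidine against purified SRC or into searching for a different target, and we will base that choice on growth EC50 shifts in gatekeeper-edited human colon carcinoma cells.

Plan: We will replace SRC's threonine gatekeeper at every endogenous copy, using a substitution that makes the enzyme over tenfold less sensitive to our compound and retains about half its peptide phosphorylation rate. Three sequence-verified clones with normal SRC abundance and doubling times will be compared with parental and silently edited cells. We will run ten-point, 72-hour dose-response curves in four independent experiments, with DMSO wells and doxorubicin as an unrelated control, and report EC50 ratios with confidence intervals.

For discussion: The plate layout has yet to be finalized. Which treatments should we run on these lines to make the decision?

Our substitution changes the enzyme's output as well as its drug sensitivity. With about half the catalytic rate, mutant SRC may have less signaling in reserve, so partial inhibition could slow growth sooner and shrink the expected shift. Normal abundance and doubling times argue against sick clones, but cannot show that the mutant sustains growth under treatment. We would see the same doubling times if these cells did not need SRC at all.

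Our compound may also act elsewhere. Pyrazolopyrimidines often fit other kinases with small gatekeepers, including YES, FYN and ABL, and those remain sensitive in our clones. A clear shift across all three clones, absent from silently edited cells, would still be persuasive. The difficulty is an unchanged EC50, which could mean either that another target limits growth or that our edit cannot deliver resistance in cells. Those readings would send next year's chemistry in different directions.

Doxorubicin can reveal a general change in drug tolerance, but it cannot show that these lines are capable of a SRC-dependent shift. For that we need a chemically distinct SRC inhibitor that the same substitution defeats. What must that inhibitor leave alone? Clones grown with weakened SRC may have kept their doubling time by leaning harder on YES or FYN. Any drug that also hits that backup could then look equally potent, or more potent, despite SRC being protected. A broad inhibitor such as dasatinib would share this risk, so the second inhibitor must spare the backup. We also need to inhibit the backup alone to see whether dependence on it has grown.

We should choose these two tools by enzyme assays on wild-type SRC, mutant SRC and the coexpressed kinases that our compound hits. We will run both as full curves beside our compound and doxorubicin on every line, with matched DMSO.

If the mutants are unusually sensitive to the backup inhibitor, but not to the sparing inhibitor or doxorubicin, compensation is likely, and a flat or reversed shift for our compound cannot decide the chemistry. A clear, specific rise in our compound's EC50 would support SRC optimization, but its absence alone should not send us after another target.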